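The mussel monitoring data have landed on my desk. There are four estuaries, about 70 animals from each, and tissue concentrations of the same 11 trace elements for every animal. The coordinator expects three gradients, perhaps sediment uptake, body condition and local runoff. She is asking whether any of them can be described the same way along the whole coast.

Most people would run four PCAs and look for congruence of .95. But each estuary's noise would bend its loadings, and rotation could blend a coastal gradient with a local one. I could get .89 for something perfectly shared. Better to make the loadings equal and see whether the fit suffers.

After standardizing per estuary, I'll write Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, giving Bᵢ s local columns and C the remaining 3−s. Pooled PCA supplies a first C, and its residuals supply each Bᵢ. Then I loop until nothing changes. I decompose Xᵢ[C, Bᵢ] = UDVᵀ, set the scores to √nᵢ·UVᵀ for nᵢ mussels, regress everyone's data on the common scores for C, and regress each estuary on its local scores for Bᵢ.

I'll plot explained variance for s = 0 through 3. With only three components, I want the smallest interpretable s after which extra freedom barely helps. Whatever remains in C is my coastwide answer.

Four groups is thinly evidenced territory, so I'll also try synthetic data where I know the split.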